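Fucose, a sugar that doesn't belong to alginate, turns up in the so-called alginate that calcium precipitates from mild kelp extracts. The calcium step has collected other polysaccharides as well. Put that pellet on a balance and you can report far more alginate than you really have.

Or take five microlitres of 2% albumin, left over from isolating fat cells. That droplet holds a hundred micrograms of protein, and albumin lingers even after repeated rinses. Your assay credits it to the cells, so you load too little cell protein on your gel. In each case the preparation lets something extra through, and the measurement can't tell it from the target.

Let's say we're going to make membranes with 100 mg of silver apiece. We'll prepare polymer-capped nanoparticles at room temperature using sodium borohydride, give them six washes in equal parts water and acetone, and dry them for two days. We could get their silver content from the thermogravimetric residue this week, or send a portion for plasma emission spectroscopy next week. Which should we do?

Ask what else could be in that residue, because a weight includes everything, invited or not. Acetone, like the calcium, precipitates more than we want. And our extra material, like the albumin, comes from something we added ourselves: borohydride turns into sodium borate. Count it as silver and every membrane gets less than its stated dose.

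The remedies differ, though. You can simply omit albumin when the cells are going straight to lysis, whereas this synthesis needs its reductant. So we follow the kelp chemists and measure composition.

Borate can come back down with the particles in all six washes, and in the furnace it sheds water and stays put. The flattest plateau you ever see is still just an upper bound on silver. Wait for the spectroscopy. Have a weighed portion digested in nitric acid, and divide your target by the measured silver fraction. If that should be 0.80, each membrane needs 125 mg of powder.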